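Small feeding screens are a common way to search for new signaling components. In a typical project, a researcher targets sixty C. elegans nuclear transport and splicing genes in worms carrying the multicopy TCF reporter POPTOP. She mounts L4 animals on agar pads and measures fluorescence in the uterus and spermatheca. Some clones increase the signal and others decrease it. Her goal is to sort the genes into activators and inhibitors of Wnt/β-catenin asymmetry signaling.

The natural approach is to treat fluorescence as pathway activity, but here that can reverse a gene's apparent role. Removing LIT-1, which activates signaling by promoting POP-1 export, doubles or triples the signal. In these organs, POPTOP can climb along with nuclear POP-1, so classification must rest on protein localization and cell fate.

First, calibrate. Knocking down sys-1 should leave roughly a tenth of the signal, while shifting temperature-sensitive lit-1 mutants for their final day should increase it. Laboratories have not all found the same behavior, so test it locally and again for any new tissue, stage, or shift schedule.

Second, calculate (sample − background)/(matched control − background). Derive thresholds from the scatter among controls, and record only each hit's direction.

Third, combine each bright hit with pop-1 or sys-1 RNAi, cloning both fragments into a single vector. The extra fluorescence should disappear. This establishes dependence on those proteins, but leaves the response of endogenous targets unknown.

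Fourth, examine GFP::POP-1 and LIT-1::GFP in the gonad, because whole-animal Westerns can hide local changes. Suspect impaired export when nuclear POP-1 rises and LIT-1 falls.

Fifth, score seam cells in the offspring of treated mothers, using milder RNAi for essential genes. Feeding from hatching may miss the phenotype. Against a normal 16 per side, a shortfall suggests the unsignaled anterior fate, whereas loss of POP-1 repression produces about 35–45.

Sixth, measure the posterior/anterior ratio of nuclear GFP::POP-1 in seam sisters. Movement from about 0.75 toward 1 marks a loss of asymmetry.

Finally, combine the evidence. A gene whose knockdown gives brightness, surplus nuclear POP-1, and missing seam cells probably restrains POP-1 and may support signaling. Genes without corroboration stay unclassified.

Neither readout is sufficient alone. Seam counts are indirect and fall with both depletion and overexpression of lit-1. POPTOP is also no simple POP-1 gauge, since knocking down the export partner wrm-1 slightly dims it.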